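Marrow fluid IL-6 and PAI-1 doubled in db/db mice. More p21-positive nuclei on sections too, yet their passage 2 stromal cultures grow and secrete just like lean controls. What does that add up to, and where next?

My best bet is a senescence-like stress response that depends on the diabetic environment and fades in culture. Alternatively, passaging selected against arrested cells, or the source is something you didn't culture, such as adipocytes (often increased in db/db marrow), macrophages or endothelium. IL-6, PAI-1 and p21 alone don't establish senescence.

First identify the p21-positive cells by co-staining for perilipin, F4/80, endomucin and PDGFR-beta, adding lamin B1 loss or telomere-associated damage foci as evidence of senescence. Use z-stacks, since flattened adipocyte nuclei can look stromal, and compare each cell type's abundance and p21-positive fraction with lean controls. Then compare Cdkn1a, Il6 and Serpine1 in freshly sorted stroma and passage 2 cells, using RNAscope for adipocytes, which sorting loses.

If stroma is the source, follow the first days of culture with EdU and p21 staining. A persistently arrested subset suggests selection. Broad recovery suggests environment, which you can test with db/db versus lean marrow fluid.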